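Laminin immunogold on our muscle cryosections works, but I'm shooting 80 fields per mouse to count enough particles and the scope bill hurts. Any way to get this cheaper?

You can probably shoot far fewer fields. About 100 to 200 particles per mouse, spread over 15 to 20 fields from two or three blocks, is usually enough for a group comparison. That gives a counting error of roughly 7 to 10%, generally less than the variation between animals. Check this for free by recalculating your existing results from every fourth image. If the group means and the spread between mice barely change, 20 fields will do.

If you really need 80 fields to reach that count, get more basement membrane into each picture. Use transverse sections, start at a random point, and sample at fixed intervals along the fiber edges, without choosing by the gold. Drop to the lowest magnification at which particles remain unmistakable, about 2 nm per pixel for 10 nm gold. Halving the magnification covers four times the area and at least twice the membrane length. Report particles per micron of membrane.

Next, try raising the labeling on spare grids. Test the primary at two and four times the present concentration, or overnight at 4°C, and keep the strongest condition that leaves the fiber interiors clean. Gold conjugates may penetrate basement membrane poorly even in cryosections, so also try a bridging antibody to give them more accessible binding sites. For a rabbit primary, block with IgG-free BSA and no goat serum, follow the primary with unconjugated goat anti-rabbit IgG for two hours, wash, then apply anti-goat gold. The gain for laminin is uncertain, so compare counts with your current protocol and a no-primary control.

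If you use 15 nm gold, 10 nm usually gives more particles. A gold secondary also tends to give more than protein A gold, although clustered particles from a secondary or a bridge add little independent information. Make these changes between studies, since the new counts won't be comparable with the old.

Spend paid time only on acquisition. Check grids for folds and torn film under a light microscope beforehand, and count afterward in Fiji. Ask about off-peak rates and unattended montages with SerialEM or the camera's own software.

Finally, if you only need relative laminin abundance, immunofluorescence on semithin sections from the same blocks is much cheaper, and you can reserve gold for showing location in a few mice.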